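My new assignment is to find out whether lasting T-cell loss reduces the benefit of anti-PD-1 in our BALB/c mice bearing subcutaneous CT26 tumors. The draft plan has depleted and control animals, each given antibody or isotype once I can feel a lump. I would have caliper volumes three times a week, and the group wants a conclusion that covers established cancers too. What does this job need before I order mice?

Treating at first palpation is customary, but it may set a test that both hosts pass. That happens with subcutaneous MC38 in C57BL/6 mice, where a deficit appears when advanced tumors get chemoradiotherapy before blockade. Perhaps the remaining T cells suffice for a tiny tumor. For CT26 this is only a risk, so I'll test it, treating the borrowed doses as starting points.

1. I'll give 200 µg anti-Thy1.2 intraperitoneally, thymectomize a week later and allow six weeks of recovery. I'll check that blood T cells fall below a fifth of sham levels in our strain.

2. The size pilot matters most. Even with MC38, laboratories disagree on whether larger tumors respond to antibody alone. I'll compare anti-PD-1 with isotype in intact mice at several sizes, including just palpable and 100–200 mm³, always at one site.

3. I'll compare hosts at the largest responsive size. Reproducible separation means I can keep antibody alone. Equal benefit means I need a more demanding setting.

4. If advanced tumors resist even in controls, I'll implant fresh cohorts in the thigh, checking whether the MC38 inoculum of 100,000 cells suits CT26. At 100–150 mm³, on day 0, they'll get 12 Gy locally and 4 mg/kg intraperitoneal cisplatin.

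5. Anti-PD-1 or isotype will follow at 10 mg/kg intraperitoneally on days 2, 5 and 8. On the first run I'll count blood T cells before and after chemoradiotherapy, since it might deepen the shortage itself. I'll continue only if shams clearly benefit from the antibody.

6. Extra cohorts given chemoradiotherapy alone will supply tissue on days 6, 9 and 12. I'll count PD-1-positive and PD-1-negative tumor CD8 cells separately, plus absolute numbers of CD44-positive, PD-1-positive CD8 cells in draining nodes. Tumor totals and node percentages can miss the deficit.

7. I'll test host × treatment × time and report every setting, confining any chemoradiotherapy finding to blockade after that treatment.

My first order will be intact mice for the pilot.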